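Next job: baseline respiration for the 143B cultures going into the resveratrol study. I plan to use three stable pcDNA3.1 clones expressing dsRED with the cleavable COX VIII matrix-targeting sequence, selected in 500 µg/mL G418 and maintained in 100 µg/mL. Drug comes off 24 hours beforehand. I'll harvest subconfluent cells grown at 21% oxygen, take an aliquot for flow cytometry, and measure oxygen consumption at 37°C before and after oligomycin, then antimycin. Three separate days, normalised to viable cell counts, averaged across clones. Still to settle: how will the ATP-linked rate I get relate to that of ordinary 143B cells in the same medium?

Suppose the clones gave a misleading baseline even though fluorescence was uniform, viability was high and both inhibitors behaved normally. The fault would have to be something shared by all three clones, since neither averaging nor those checks would reveal it.

The first candidate is the reporter. Continuous import of dsRED could compete with native precursors, draw on the membrane potential or form aggregates in the matrix. To matter, however, it would have to cut ATP-linked respiration by more than ordinary assay scatter, roughly 10–20%. Importing one extra protein costs very little against total cellular ATP turnover, and once its presequence is cleaved, dsRED sits in the matrix without being built into the respiratory complexes. Basal respiration is also set largely by ATP demand, so a small loss of capacity need not lower it. Extreme expression could do harm, but expanding stable clones tends to select against that.

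The second candidate is G418, which can disturb translation and whose effects might outlast a 24-hour withdrawal, because respiratory complexes turn over slowly. These cells express an enzyme that inactivates the drug, though, and are maintained at a fifth of the selection dose. A substantial lingering defect is unlikely.

The last candidate is cloning itself, since individual 143B cells can differ in mitochondrial content and reliance on glycolysis. This is probably the largest source of deviation, but it has no consistent direction, is reduced by averaging, and would usually show as disagreement among the clones.

The ATP-linked rate per viable cell, calculated as basal minus oligomycin-inhibited consumption, should therefore be about the same as that of ordinary 143B cells in the same medium, within roughly 10–20%. The antimycin-resistant background cancels in that subtraction. The plan is suitable as it stands for the resveratrol baseline.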